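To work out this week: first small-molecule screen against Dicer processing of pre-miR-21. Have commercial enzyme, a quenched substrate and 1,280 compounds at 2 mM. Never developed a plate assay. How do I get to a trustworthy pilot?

I'll spend this week getting a linear reaction and reproducible controls, then screen. The library fits on four 384-well plates with 64 control wells each, so duplicates plus development need about 4,000 reactions. I should price that much enzyme first and secure one lot.

I'll start with 20 µL in black, low-binding plates at 37 °C, using the supplier's buffer or 20 mM Tris pH 7.5, 25 mM NaCl, 2.5 mM MgCl2 and 1 mM DTT, plus 0.01% Tween-20 to limit aggregation. After heating and snap-cooling the hairpin, I'll cross 10, 25 and 50 nM substrate with twofold enzyme dilutions and read for two hours. I want the least enzyme that gives a clear slope below about 20% conversion, with substrate at or below Km. A denaturing gel should confirm the roughly 22-nucleotide product, because contaminating RNase also gives signal.

Next I'll test 0 to 4% DMSO and check that diluted enzyme survives the dispensing time. Adding 200 nL of stock gives 20 µM compound and 1% DMSO. Without a nanolitre dispenser, I can dilute twentyfold in buffer and transfer 4 µL. Every control gets matching DMSO.

The rehearsal is a plate of interleaved vehicle and inhibited controls, using 10 mM EDTA, plus some no-enzyme wells. I want Z′ above 0.5 on two days before committing compounds. For each run, I'll preincubate compound with RNA for 15 minutes, add enzyme, spin, seal and read kinetically, since slopes resist optical artefacts and the first read flags fluorescent compounds. If turnover is too slow, a longer endpoint with a time-zero subtraction will do.

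I'll screen twice on separate days, normalize within plates, and pick compounds more than three robust standard deviations below the median both times. Those get dose responses from fresh stock, a quenching check on precleaved substrate, and gel confirmation. A second pre-miRNA will then show which hits prefer pre-miR-21.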